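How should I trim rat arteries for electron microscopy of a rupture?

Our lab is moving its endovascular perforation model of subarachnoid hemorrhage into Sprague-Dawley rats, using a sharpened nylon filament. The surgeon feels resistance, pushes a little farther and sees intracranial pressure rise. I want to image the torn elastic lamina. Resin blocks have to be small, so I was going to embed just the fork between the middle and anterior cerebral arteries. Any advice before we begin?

Find out where your filament exits before you discard any artery. In C57Bl/6 mice, it usually appears to pierce the proximal intracranial internal carotid, well short of the fork. The vessel bends just after entering the skull, and a stiff filament probably fails to turn. The site varies between animals and probably with strain or filament size. That evidence is limited and does not establish the site in rats, so map your own. A pressure rise confirms bleeding without locating it, and resistance can come from a bend.

1. Use freshly euthanized pilot rats of your study strain and size, with your actual filament. Advance until it perforates. The mouse procedure uses about 2 mm beyond resistance, but check that distance in rats, and remember that resistance may be absent.
2. Leave the filament in place, because the empty hole is very hard to find.
3. Open the skull laterally from the foramen magnum and remove the calvarium. Press gently on the cerebellum to ease the brain from the skull base.
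4. Follow the filament from the carotid canal and record its exit. Cut it before removing the brain.
5. In study animals, cut the carotid flush with the canal's inner opening, under direct vision. This cut matters most, because a tear close to the bone is easily left behind. Cut distally beyond the fork, keeping a middle cerebral stump and the proximal anterior cerebral artery.
6. Divide the vessel into ordered, oriented blocks, avoiding any visible clot, and keep them all. Cut semithin sections from the proximal end until you find a breach with intact vessel on both sides. Take your ultrathin sections there.
7. If the breach is absent or reaches the proximal edge, examine the stump in the skull base. If that keeps happening, consider decalcifying bone and artery together.

These landmarks have not been validated histologically, so process your first few specimens before committing the cohort.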